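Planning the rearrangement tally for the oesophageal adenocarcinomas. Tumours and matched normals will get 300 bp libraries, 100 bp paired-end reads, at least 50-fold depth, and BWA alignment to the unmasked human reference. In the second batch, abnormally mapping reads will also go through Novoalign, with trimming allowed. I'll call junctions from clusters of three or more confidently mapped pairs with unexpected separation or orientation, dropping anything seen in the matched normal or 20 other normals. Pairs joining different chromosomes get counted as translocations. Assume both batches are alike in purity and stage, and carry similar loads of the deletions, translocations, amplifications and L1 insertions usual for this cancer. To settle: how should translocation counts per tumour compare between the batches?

With the biology alike, I need to ask whether the extra alignment step changes what gets called a translocation. Novoalign could rescue some real junction reads and correct some BWA misplacements, shifting counts modestly either way. What concerns me more is the L1 insertions, since these cancers commonly carry tens to hundreds, usually with polyA tails.

A fragment spanning such a tail has one read in unique flanking DNA and another that is mostly A or T, often with a poor-quality end. BWA will generally leave that second read unmapped or give it low confidence. With trimming, Novoalign can remove the troublesome end and align the rest. I might expect pure polyA to remain ambiguous, but the unmasked reference has very few exceptionally long runs, so one can beat all alternatives and earn a confident score. It will usually lie on another chromosome.

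Would the filters catch that? At 50-fold depth, three pairs are readily obtained, and they will cluster because their anchors share an insertion site and their tails favour the same reference run. The insertion is somatic, so that particular junction is absent from the matched normal and the panel. Even if only a fraction of insertions behave this way, I would roughly expect tens of extra calls in insertion-rich tumours, enough to rival the real translocations.

L1 transductions can also mimic translocations by carrying unique sequence from their source locus, but those should affect both batches.

So I expect the second batch to show more apparent translocations, with the excess tracking L1 activity and largely being false. I would look for many unrelated sites converging on a few reference polyA runs, remove junctions with a polyA-dominated end, and classify transductions separately. With those filters and one alignment pipeline for both batches, the counts should be similar.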